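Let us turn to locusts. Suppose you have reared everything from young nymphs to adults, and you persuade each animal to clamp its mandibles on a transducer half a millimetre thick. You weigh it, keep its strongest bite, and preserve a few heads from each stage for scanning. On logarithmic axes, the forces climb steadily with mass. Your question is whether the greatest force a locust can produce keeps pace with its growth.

That transducer is a bigger mouthful for a nymph. Does it follow that the nymph is disadvantaged? Only if it is further from its own best opening angle, and that angle can change with size. A gaping nymph might be at its peak while an adult is biting too narrowly. Correct both with one curve and you could make the slope worse.

First, then, vary the plate spacing within every size class, so that angle and mass come apart. Film in two views to find the joint axis, contact point and opening angle θ.

Second, divide each force by the cosine of the angle between bite direction and sensor axis. Multiply by contact out-lever over tip out-lever, both perpendicular to the joint axis, and correct any differences in sensor leverage.

Third, model each scanned head:

F(θ) = σ exp[−β(1 − L(θ)/Lopt)²] × (V/Lopt) × cos φ(θ) × Li(θ)/Lo.

V is muscle volume, Lopt optimal fibre length and Lo the out-lever. Rotate the jaw geometrically to obtain fibre length L, pennation angle φ and effective in-lever Li. Take peak stress σ and shape β from locusts or a close relative.

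Fourth, and this matters most, use nonlinear least squares to fit the angle where L equals Lopt separately for each class. Aim for eight or more animals within about 25% of the scanned specimen's mass. Regress that angle on mass, and use a common value only if the data support one.

Fifth, divide each curve by its maximum to get a fraction, f. Divide the standardised forces by f and refit. If f falls with mass, your exponent rises, and vice versa.

Finally, look for less scatter, no angle pattern in the residuals, and a trend that holds without your thinnest classes. A good fit is not independent validation. The shift has been inferred in just one ant species, assuming full activation, negligible passive forces and constant σ and β, so let your locusts tell you its direction.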